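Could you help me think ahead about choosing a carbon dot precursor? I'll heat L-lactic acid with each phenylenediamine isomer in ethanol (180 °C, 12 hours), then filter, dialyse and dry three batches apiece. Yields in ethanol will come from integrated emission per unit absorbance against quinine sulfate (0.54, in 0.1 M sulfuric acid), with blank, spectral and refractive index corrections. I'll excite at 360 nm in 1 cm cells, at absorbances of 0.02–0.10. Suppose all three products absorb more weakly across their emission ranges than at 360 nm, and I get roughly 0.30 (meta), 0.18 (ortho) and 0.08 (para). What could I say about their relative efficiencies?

The first thing I'd weigh is reabsorption, since these products can emit in different colours and lose different shares of their light on the way out. Your conditions limit that tightly. With absorbance below 0.10 across the emission band and about 0.5 cm to the cell wall, the loss is at most roughly 11%, and usually much less. Attenuation of the excitation beam is similarly small and largely shared with the standard. Erasing your closest gap would take a factor of about 1.7, so neither threatens the order. Your spectral and refractive index corrections cover the differences in colour and solvent.

I'd also consider what is emitting. Phenylenediamines readily form molecular fluorophores, and some may survive dialysis or remain bound to the particles. That could matter if you attributed the emission to a carbon core, but your measurement still gives photons emitted per photon absorbed for each purified product, which is what you need for choosing a precursor.

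Provided the batches agree reasonably, you could say that, in ethanol with 360 nm excitation, the meta product is the most efficient, about 1.7 times the ortho and nearly four times the para, with ortho a little over twice para. Report the yields with their batch spread and those conditions, since the values may differ at other excitation wavelengths or in water, and brightness per milligram also depends on absorptivity. For emission efficiency under your conditions, I would choose meta.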